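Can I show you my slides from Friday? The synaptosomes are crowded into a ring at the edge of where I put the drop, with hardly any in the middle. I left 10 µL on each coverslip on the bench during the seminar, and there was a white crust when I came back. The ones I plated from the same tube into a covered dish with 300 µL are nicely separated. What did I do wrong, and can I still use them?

From your description, the drops dried out. Evaporation pulls liquid and particles toward the edge of a drop, producing a coffee ring, and the white crust is dried buffer salts or sucrose. Your covered dish shows that the preparation itself was fine.

I wouldn't use the dried coverslips for data. Drying and concentrated solutes damage membranes, and crowding creates false colocalization. Rinsing will remove the crust but won't reverse that damage, even for the few particles in the middle. Use the covered samples for Friday's experiment, and keep the others only for practice.

Next time:

1. Repeat the 300 µL covered plating with the same dilution and settling time, since that already works.
2. If you need to save sample, use 30 to 50 µL on a coverslip resting on Parafilm, inside a closed box lined with wet tissue.
3. Allow about 30 to 60 minutes for attachment, and put the box at 4°C if you might be called away.
4. Keep the surface wet through fixation and staining, changing one coverslip at a time with the next solution ready.

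The same humid box is worth using for antibody incubations, where drying causes bright edges and high background.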